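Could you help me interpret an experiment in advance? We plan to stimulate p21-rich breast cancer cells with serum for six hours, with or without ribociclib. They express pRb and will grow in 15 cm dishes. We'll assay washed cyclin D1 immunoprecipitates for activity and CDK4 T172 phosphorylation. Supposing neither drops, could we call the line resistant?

You would be inferring a cell's response from a washed mixture of enzyme complexes. Washing can release a reversible drug, and treatment can change the mixture, so the recovered enzyme may perform well despite having been blocked in the cell.

Your beads will hold both p21-bound and p21-free CDK4, and I suspect they could make a sensitive line look resistant.

In one colon carcinoma line, palbociclib suppresses cellular phospho-pRb while cyclin D1 precipitates keep their activity and T172 phosphorylation. Both fall in p21 precipitates, probably because the active kinase ends up free of p21. Your drug and cells need their own check. Titrate ribociclib against phospho-pRb over total pRb in G1 lysates, and precipitate cyclin D1 and p21 in parallel, without assuming that either speaks for the other. If phospho-pRb falls, the drug is acting, however lively the cyclin D1 beads remain.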